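Why would an antibody fragment appear on single HIV envelope subunits but never on the stabilised three-subunit assembly? It looks as though binding breaks the assembly apart. From my reading, the likelier answer is that neighbours cover the site in the closed state, since more open versions can be seen intact with fragments attached.

What I take from this is that a probe can favour one state of a protein, and its preference can pass for biology.

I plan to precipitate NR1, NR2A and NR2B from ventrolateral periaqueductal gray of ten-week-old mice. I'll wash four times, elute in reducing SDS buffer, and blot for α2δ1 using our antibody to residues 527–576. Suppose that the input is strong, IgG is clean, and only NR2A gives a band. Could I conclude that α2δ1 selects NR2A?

I would again be viewing potentially different states through one site. The NR2A-bound pool could resemble the accessible lone subunits, and the others the closed assemblies, present but unlabelled. The match is incomplete, because my gel already pulls complexes apart. Any obstruction must survive denaturation, as sugars would, so further unfolding is unlikely to help.

I couldn't claim selectivity. This internal antibody can give exactly that pattern when α2δ1 accompanies all three subunits, although the evidence is slim and glycosylation remains a guess. A blank NR1 lane would itself be suspect, as assembled receptors contain NR1.

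I'll share each eluate among replicate blots, making the α2 N terminus my main probe and δ1 the confirmation, with gradient gels and 0.2 µm PVDF to keep both chains. If both repeatedly exceed IgG for NR1 or NR2B, I'll call that subunit associated despite the blank internal blot.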